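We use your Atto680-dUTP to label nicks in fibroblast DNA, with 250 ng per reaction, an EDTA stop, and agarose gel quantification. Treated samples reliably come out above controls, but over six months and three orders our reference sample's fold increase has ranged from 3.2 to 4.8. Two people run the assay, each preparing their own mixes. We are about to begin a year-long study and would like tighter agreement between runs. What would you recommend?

I would start with one shared master mix, since separate preparations are the likeliest source of variation. Freeze it in single-use aliquots, protected from light, and add polymerase fresh.

- Reserve one lot each of Atto680-dUTP and polymerase for the year, and test any replacement alongside it.
- Check each dye lot with no-DNA and no-polymerase controls, since some contain fluorescent impurities that comigrate with DNA and shrink fold increases. If either shows a band, pass all reactions through P30 spin columns.
- Aliquot large batches of treated and control reference DNA, run both in duplicate on every gel, and normalize to the treated reference.
- Standardize incubation time, temperature, scan settings and background subtraction. Track raw control intensities too, since small changes in a faint denominator can explain your range.

Before starting, have both operators run the same DNA with both existing mixes on one gel to separate mix from handling effects. If everything agrees, check reagent lots and reference DNA aging.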